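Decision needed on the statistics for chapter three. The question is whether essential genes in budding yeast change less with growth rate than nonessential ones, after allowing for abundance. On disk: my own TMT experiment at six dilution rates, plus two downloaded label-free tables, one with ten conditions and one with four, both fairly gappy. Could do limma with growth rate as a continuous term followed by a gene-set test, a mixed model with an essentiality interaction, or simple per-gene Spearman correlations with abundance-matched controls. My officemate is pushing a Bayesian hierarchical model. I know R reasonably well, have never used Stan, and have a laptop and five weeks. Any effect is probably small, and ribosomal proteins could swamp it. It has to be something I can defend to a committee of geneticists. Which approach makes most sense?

I'd use limma to estimate each protein's slope against growth rate, then compare essential and nonessential genes in a second regression that allows for abundance. It is easy to defend and should take about a week. A standard gene-set test alone wouldn't handle the abundance confounding.

Make your TMT experiment the primary analysis. Fit normalized log2 intensity against dilution rate, including plex if you have several. Since "change less" concerns magnitude, model the absolute slope against essentiality plus a spline of log abundance with about three degrees of freedom. Noise inflates absolute slopes, so include peptide count too. Use iBAQ or an independent copy number estimate for abundance, because reporter intensities compare poorly between proteins.

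Decide now that the main test excludes cytosolic ribosomal proteins, then show it with them restored, and with ribosome biogenesis factors also removed. Subunits move together, so get confidence intervals from about 2,000 bootstrap resamples of whole complexes, treating other genes as singletons. Report the effect size and interval, which makes even a null result informative.

Analyze the label-free tables separately as replication, without imputation. I'd require seven of ten conditions in the larger and all four in the smaller, which is only supporting evidence. Compare direction and relative effect, since TMT compresses ratios, and report how many genes of each class the filtering removes. Slopes from one experiment carry its noise and growth conditions, which could hide a small effect, so check how well they agree across datasets. If the conditions are comparable, add a secondary test that puts the slopes on a common scale and averages them per gene with weights of 1/SE², checking that accidentally tiny errors in the four-condition table don't dominate.

Abundance-matched controls make an excellent figure for geneticists, but use slopes, since Spearman measures how consistently a protein changes rather than how much. The mixed model's interaction tests average signed slope, so rises and falls can cancel, and it is better suited to asking about direction. A Bayesian model of slope variance would be worthwhile if pooling sparse datasets were the chapter's main contribution, but I wouldn't learn Stan for this in five weeks.

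Before running anything, send your supervisor a one-page plan naming the primary test and exclusions. With a small effect, that is your best defence against suspicions of cherry-picking.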